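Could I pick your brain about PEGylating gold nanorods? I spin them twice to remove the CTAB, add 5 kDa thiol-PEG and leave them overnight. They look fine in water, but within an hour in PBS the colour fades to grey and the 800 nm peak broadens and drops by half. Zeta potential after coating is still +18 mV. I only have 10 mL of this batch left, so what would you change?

Your rods are aggregating because the PEG coating is incomplete. At +18 mV they still carry a fair amount of CTAB, whose charge keeps them apart in water but is screened by PBS. Well-coated methoxy-PEG rods should be near neutral or slightly negative.

The likeliest cause is too little active thiol, through underdosing or oxidised PEG, followed by residual CTAB hindering the exchange. I'd tackle both with fresh PEG and two rounds of coating, using 0.5 to 1 mL portions until it works.

1. Spin twice as usual, at about 8,000 to 10,000 g for 15 minutes, keeping the temperature at 25 to 30 °C so CTAB doesn't crystallise. Avoid a third wash before coating, which can aggregate the rods.
2. Resuspend in water at an optical density of about 1 to 2, and immediately add freshly dissolved mPEG-thiol to 1 mg/mL while mixing. Use a new bottle if yours is old or often opened.
3. Mix gently overnight at room temperature.
4. Spin to remove the displaced CTAB, resuspend in fresh PEG at the same concentration, and leave for another night. A few millimolar bicarbonate at around pH 8.5 can help the thiol bind.
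5. Wash twice in water, then test a little in PBS.

Look for a zeta potential between about -10 and +5 mV, measured in the same dilute salt each time, and a peak retaining at least 90% of its height after 24 hours in PBS without broadening. Running old and new PEG side by side will tell you whether the reagent was at fault. Check the label too, since amine-terminated PEG stays positive even when coating succeeds.

If they still aggregate, include 0.01 to 0.05% Tween 20 during the exchange and washes, which stabilises the rods while CTAB leaves. For cell work, coating with BSA is another fallback, although it changes the surface. Don't spend time on the grey material, as it rarely redisperses.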